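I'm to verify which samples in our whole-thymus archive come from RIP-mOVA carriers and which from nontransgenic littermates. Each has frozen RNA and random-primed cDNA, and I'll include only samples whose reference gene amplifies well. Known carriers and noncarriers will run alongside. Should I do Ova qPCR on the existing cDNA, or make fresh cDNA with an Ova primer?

Decay in storage is the obvious worry, but the reference gene requirement screens out failed samples.

What catches my eye is that random priming pools both RNA strands, and a pooled signal overstates any one of its sources. Antisense may be why ordinary qPCR finds Ova in dendritic cells and other RIP-mOVA subsets, while RIP-OVAhi shows it only in mature medullary epithelium. If I were asking which cells make the antigen, I'd have to resolve the strands.

But that error requires a claim about sense RNA, and I'm only asking who carries the transgene. A nontransgenic mouse has no Ova template for either strand. Antisense may well contribute, but it identifies a carrier just as truthfully.

Fresh cDNA would spend RNA without changing the answer. I'll use the existing cDNA and call each sample against the known carriers and noncarriers.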